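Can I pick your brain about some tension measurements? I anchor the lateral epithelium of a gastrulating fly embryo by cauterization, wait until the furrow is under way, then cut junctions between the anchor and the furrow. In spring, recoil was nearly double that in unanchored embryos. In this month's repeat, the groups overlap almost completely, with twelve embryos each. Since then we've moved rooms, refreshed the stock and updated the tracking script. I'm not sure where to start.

Start by running the spring and new movies through both script versions, which costs no embryos. Hand-track a few from each group too, checking pixel size, frame interval and fitting window. If the difference follows the script, trust the version that matches your manual tracking.

Otherwise, compare absolute recoil speeds to see which group changed:

1. If anchored values fell, my best bet is slipping anchors, perhaps because the move altered laser focus, power or alignment. A burn just 2 to 5 microns below the tissue surface can hold at first, then let go before you cut. Check that the burned cells stayed still and their ventral neighbors stretched right up to the cut. Measure power after the objective, have the alignment checked, including whether the laser focuses in the imaging plane, and retune the burn where the cells meet the vitelline membrane.
2. If both fell, suspect incomplete cuts or a later first frame, which misses the fastest recoil. Compare acquisition metadata and check the room temperature.
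3. If controls rose, suspect staging or cut position and orientation. Match by furrow depth rather than elapsed time.

I'd pursue the stock last, comparing it with the old one if available.

Before another full repeat, confirm that five anchors hold through furrowing without cutting. Then interleave the groups over three days, with one cut per embryo and blind analysis. If they still overlap with verified anchors and cuts, revisit the spring result, especially if those groups were measured on separate days.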